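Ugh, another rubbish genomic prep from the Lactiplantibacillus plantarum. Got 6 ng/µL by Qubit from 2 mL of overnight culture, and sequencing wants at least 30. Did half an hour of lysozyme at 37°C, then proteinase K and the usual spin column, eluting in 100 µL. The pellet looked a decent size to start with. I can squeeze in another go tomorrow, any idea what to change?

My bet is incomplete lysis, as stationary L. plantarum is pretty resistant to lysozyme. You recovered about 600 ng, which would be only 15 ng/µL even in 40 µL, so you need better lysis as well as a smaller elution. Here's what I'd do tomorrow.

1. Use younger cells. Start a culture tonight, dilute it 1:20 into warm MRS in the morning, and harvest about 5 mL at an OD600 of 0.8 to 1, usually three to four hours later. Stay near the kit's cell limit, and set up two preps so you can pool them.

2. Wash the pellets in 1 mL of TE at pH 8, because leftover acidic medium works against the digestion.

3. Resuspend thoroughly in 180 µL of 20 mM Tris pH 8, 2 mM EDTA and 1.2% Triton X-100, with fresh lysozyme at 20 mg/mL. Give it 60 to 90 minutes at 37°C, adding 50 to 100 U of mutanolysin if you can borrow some.

4. Add RNase A, then proteinase K and the kit's lysis buffer, and incubate for 30 minutes at 56°C. It should clear. If it's still milky, beat it with 0.1 mm glass beads for two 30-second bursts, spin, and carry on with the supernatant. That's fine for Illumina, but for long reads skip the beads and double the lysozyme time.

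5. Elute in 40 µL of buffer warmed to 60°C. Let it sit for five minutes, spin, then pass the eluate through again.

If the lysate clears nicely but the yield is still poor, suspect the column steps, and check that ethanol went into the binding mix and wash concentrates as required. A column that drains slowly is probably overloaded, so split the lysate next time.

Keep today's prep too. If you land short, pool everything from the same isolate and concentrate it with SPRI beads or ethanol precipitation. Ask the facility for its minimum volume, since 20 µL at 30 ng/µL takes only 600 ng.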